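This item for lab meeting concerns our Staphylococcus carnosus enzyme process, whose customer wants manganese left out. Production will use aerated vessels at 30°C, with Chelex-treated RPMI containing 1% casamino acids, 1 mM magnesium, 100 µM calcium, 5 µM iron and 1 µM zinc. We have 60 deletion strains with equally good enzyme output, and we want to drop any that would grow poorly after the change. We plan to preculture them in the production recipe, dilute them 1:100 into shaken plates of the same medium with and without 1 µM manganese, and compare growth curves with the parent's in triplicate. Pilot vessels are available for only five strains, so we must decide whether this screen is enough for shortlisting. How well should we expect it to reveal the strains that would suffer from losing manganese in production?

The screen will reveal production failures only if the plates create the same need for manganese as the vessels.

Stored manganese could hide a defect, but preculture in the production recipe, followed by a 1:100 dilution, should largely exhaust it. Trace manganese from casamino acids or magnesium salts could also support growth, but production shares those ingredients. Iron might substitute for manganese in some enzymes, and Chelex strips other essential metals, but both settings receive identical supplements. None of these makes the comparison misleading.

Does it matter that iron could hide a strain's dependence on manganese? It would if the aim were to find every gene involved in coping with metal scarcity. The aim here is to predict growth in one recipe, and a strain rescued by 5 µM iron in a well will have that same iron in the vessel. Removing it would reject candidates for a shortage they will never face.

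Demand should also be broadly comparable. Manganese helps staphylococci withstand oxidative damage, and both shaken plates and aerated vessels support the aerobic growth that creates this need. The manganese-supplemented wells separate dependence from general sickliness, while the parent shows what acceptable growth looks like. Triplicate curves should resolve any substantial loss of rate or yield.

The screen should therefore reveal the strains that would suffer well enough for shortlisting. It should be run as planned at the production temperature of 30°C, and the five strains that grow best without manganese should go to the pilot vessels. Confidence is high for large defects and lower for near ties, and the pilots themselves will test any remaining effects of scale.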